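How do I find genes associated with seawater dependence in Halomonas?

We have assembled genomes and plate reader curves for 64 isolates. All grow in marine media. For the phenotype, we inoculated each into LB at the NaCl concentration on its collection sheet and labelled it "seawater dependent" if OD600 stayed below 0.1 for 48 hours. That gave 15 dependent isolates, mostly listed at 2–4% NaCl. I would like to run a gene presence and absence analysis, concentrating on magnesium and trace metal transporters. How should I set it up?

Retest the phenotype in LB at 8% NaCl before fitting anything. Your labels assume that a strain needs the same NaCl concentration in every medium, but Halomonas often needs more in LB. Something like three quarters of low-salt failures can be expected to grow with extra NaCl alone. A transporter association built on your present labels could therefore have nothing to do with a mineral requirement.

1. Prepare 10 g/L tryptone and 5 g/L yeast extract with 80 g/L total NaCl, and a parallel version with 20 g/L. Include premix salt in those totals. Test all 64, because 16S similarity will not reliably fill gaps.
2. Use the closer of 28 °C and 37 °C to each isolate's recommended temperature.
3. Preculture in each test broth and in the original medium, which checks viability. Repeat the negatives at their listed NaCl too. Allow 14 days from frozen stock, as 48 hours can mislabel slow starters.
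4. Inoculate replicate wells at OD600 0.05, subtract a blank specific to each medium and salt level, and read to stationary phase, typically two to six days.
5. Extract maximum OD600 and the slope of ln(OD600) against time over at least two hours of exponential growth. Use both to select each isolate's better condition.
6. Verify new growth by subculturing in the same broth. Store every phenotype with its medium and NaCl concentration.
7. Label viable isolates that fail at listed, 2% and 8% NaCl as "no growth in LB at tested salt levels", and maintain them in their original medium.

Then run the association with a correction for population structure, if enough negatives remain. You may have only a handful, in which case rate or yield at a stated salt level is a more useful trait.

Even persistent negatives might grow at an intermediate concentration. Magnesium remains possible, but claiming that requirement takes a culture whose growth is restored by adding it.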